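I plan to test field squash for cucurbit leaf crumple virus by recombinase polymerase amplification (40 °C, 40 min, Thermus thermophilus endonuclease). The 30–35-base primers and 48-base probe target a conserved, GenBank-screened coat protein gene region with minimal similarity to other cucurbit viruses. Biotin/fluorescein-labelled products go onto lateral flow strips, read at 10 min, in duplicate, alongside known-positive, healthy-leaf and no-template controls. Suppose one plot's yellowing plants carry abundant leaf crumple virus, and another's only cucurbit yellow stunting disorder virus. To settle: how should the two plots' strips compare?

Strips from the leaf crumple plot should show both a clear test line and a flow-control line. Strips from the plot with only yellow stunting disorder virus should show the control line alone. Duplicates should agree, with the first plot matching the known positive and the second matching the healthy-leaf and no-template controls.

A test line requires biotin and fluorescein on the same product. This forms when the probe pairs with its target, is cut by the endonuclease and is extended on a strand made from the biotinylated primer. Leaf crumple virus is a DNA begomovirus, so heavily infected tissue supplies plenty of directly amplifiable template, and 40 minutes is ample.

Could a reaction at only 40 °C let the oligonucleotides recognise the other virus? Recombinase amplification does tolerate some mismatches, but cross-detection would need substantially matching sites for the primers and the long probe, close together and correctly oriented. Yellow stunting disorder virus is an unrelated crinivirus, and the chosen region has already been screened for similarity. It also has an RNA genome with no DNA stage, and this reaction has no reverse transcription step, so it offers no usable template. Cross-reaction is therefore not a realistic explanation for a test line here.

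Although both plots look yellow, the strips should separate them cleanly at the 10-minute reading: two lines for leaf crumple and one for yellow stunting.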